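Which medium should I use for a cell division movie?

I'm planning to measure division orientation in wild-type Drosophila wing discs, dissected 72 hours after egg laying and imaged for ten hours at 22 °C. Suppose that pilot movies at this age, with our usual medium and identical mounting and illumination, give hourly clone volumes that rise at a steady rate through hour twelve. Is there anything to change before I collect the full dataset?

Keep your usual medium. Adenosine deaminase is worth including when you set up long cultures of young wing discs from scratch, or testing when their growth stalls. In your case, the hourly volumes already show steady growth for longer than you need, at the same age and under the same conditions. They also rule out a plateau hidden within an overall average. You need neither a supplement nor another comparison. Collect the ten-hour movies as planned, and measure each division angle against a consistent axis of the disc.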